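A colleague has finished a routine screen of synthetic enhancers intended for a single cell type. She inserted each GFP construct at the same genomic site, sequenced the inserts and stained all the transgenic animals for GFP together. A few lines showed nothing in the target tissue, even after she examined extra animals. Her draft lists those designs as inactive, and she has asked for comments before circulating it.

The only thing that makes the target cells visible in this screen is the reporter under test. A line in which those cells had disappeared or changed identity would give the same blank image as an inactive enhancer. Her controls and extra animals cannot separate these possibilities, so the draft may overcount failures and conceal a harmful phenotype.

She should co-stain about ten age-matched animals per line for GFP and a cell marker independent of the transgene, including a positive line to define normal staining. She should find the population anatomically and image its whole depth.

GFP within marked cells means active. A normal marker pattern without GFP means no detectable activity at that stage. Absence of both means inconclusive, and if the marker also fails in other places where it belongs, the stain needs repeating. Marker loss alone proves neither cell death nor that the enhancer is responsible, so a second marker and an independent transformant would be useful.

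The revised draft should list all three categories with animal counts, and divide active lines by all lines tested.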